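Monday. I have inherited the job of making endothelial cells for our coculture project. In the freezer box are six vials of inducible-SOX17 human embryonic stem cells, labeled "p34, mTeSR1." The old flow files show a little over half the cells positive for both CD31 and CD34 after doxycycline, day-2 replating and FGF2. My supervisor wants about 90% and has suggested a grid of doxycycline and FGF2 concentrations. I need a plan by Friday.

Before I draw that grid, I should think about the label. Every well would start from mTeSR1-grown cells, so the grid could never reveal a limit set during expansion. Cells kept in albumin-free E8 can convert far more completely, by something like 30 percentage points, and piling on FGF2 does not make up for it.

So I will thaw with Y-27632 overnight, let the cells recover and divide them. Half will stay in mTeSR1, and half will spend three passages in E8. Three is my starting guess, since the minimum is unknown.

Both halves will then get 500 ng/mL doxycycline for five days in Advanced DMEM/F12 with GlutaMAX and ascorbic acid, with sparser replating and 25 ng/mL FGF2 from day 2. I will read CD31/CD34 and VE-cadherin on matching days between 5 and 8.

I need both halves because support for E8 comes from just one line in one laboratory. I also cannot blame albumin, as the media differ in other ways. If E8 does better, I will bank the adapted cells.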